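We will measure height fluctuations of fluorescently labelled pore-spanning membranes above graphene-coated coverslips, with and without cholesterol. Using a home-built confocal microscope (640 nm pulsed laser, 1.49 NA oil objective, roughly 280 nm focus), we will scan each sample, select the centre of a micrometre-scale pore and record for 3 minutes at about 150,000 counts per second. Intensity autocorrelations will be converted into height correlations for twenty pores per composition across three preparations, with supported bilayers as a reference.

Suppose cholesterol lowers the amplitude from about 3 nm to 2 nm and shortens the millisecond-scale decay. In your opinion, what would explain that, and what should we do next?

A membrane with a stronger restoring force moves less and relaxes faster, so the two changes agree. Their sizes matter for judging alternatives: the variance falls from 9 to 4 nm², a little over twofold.

Drift or loss of focus could alter the intensity, but both act over seconds to minutes and would mainly add a slow baseline. Tens of nanometres of sideways movement also matter little at the centre of a micrometre pore. Drift is therefore unlikely to explain a reproducible change in millisecond decay, and comparing successive 30-second segments would expose affected traces.

The label does more than report height, since it also diffuses and may blink. At percent-level labelling, roughly a thousand or more dyes occupy the focus, making number fluctuations small beside the signal from nanometre motion on graphene's steep quenching curve. Cholesterol also generally slows diffusion, which would lengthen that decay. It could shift the dye's lifetime or the mean height, but mimicking the result would need a calibration error of about a third, which would not itself shorten the decay. Lifetimes from the same photons can check this.

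The pore rim is also more than a support, because adhesion to it tensions the membrane. With bending alone, a typical bilayer across a 1 µm pore would fluctuate by roughly 15 nm. An amplitude of 3 nm suggests substantial tension, of the order of 0.1 mN/m, so the variance ratio cannot be read directly as a bending modulus ratio.

The likeliest explanation is a real mechanical change, with cholesterol making the suspended membrane effectively about twice as stiff, probably largely through tension, with some contribution from bending rigidity. The next step is a cholesterol series across several pore diameters, with lifetime calibration for each composition. Bending-dominated variance grows with radius squared, whereas tension-dominated variance grows only logarithmically, which will help separate the two.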